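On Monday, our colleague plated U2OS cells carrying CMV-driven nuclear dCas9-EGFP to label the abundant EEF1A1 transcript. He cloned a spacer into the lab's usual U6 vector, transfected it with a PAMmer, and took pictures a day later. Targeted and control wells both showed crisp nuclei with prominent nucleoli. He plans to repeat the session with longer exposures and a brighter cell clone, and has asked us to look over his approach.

A brighter clone is likely to make matters worse. Prominent nucleoli suggest that much of the dCas9 already has no guide, and additional protein would spill into the cytoplasm as background. Longer exposures would brighten that background as well. The weak point is the usual vector, whose single cassette can leave even an abundant RNA unlabeled in a CMV line.

We recommend that he retain the spacer and repeat the entire transcription unit six times on one plasmid, giving every copy a U6 promoter, spacer, scaffold and Pol III terminator. A separate CMV-mCherry gene with a polyadenylation signal will flag recipients. Unique linkers allow Gibson assembly of these otherwise troublesome repeats. He should propagate the product in a recombination-deficient host, count the cassettes afterward, and prepare one-copy and three-copy companions.

His present cells can serve, although less dCas9 would give cleaner images. With a Tet-On line, he should add about 1 µg/mL doxycycline 12 hours before transfecting, then tune the dose until only nuclei are visible in cells lacking guide.

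The PAMmer remains necessary for full relocation. About 24 hours after delivering it with the plasmid, he should outline some 100 red cells per condition, subtract background from the mean cytoplasmic and nuclear intensities, and divide the former by the latter. Success would mean progressively higher ratios and dimmer nucleoli as cassettes are added, with ratios above those of non-targeting plasmids carrying the same number. If nucleoli still dominate, guide supply remains the first suspect.

Movement into the cytoplasm does not identify the bound RNA. He still needs colocalization with EEF1A1 smFISH, a drop in signal with a mismatch near the PAM, and evidence that the target's RNA and protein amounts are undisturbed.

This advice rests on few transcripts and on protein localization as a proxy for loading. His own titration should settle how many copies he needs.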